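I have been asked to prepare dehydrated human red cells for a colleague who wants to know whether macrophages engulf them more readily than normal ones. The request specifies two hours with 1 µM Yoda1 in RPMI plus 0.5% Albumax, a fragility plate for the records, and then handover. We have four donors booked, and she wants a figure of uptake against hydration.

Her figure needs cells that have actually lost water, and at two hours I doubt I could show any loss. That would be ample in saline with 2 mM calcium, but in this medium I should expect nothing measurable through about 3 hours and a first shift near 6. She could conclude that dehydration has no effect without ever having tested it.

The microscope won't settle this, since cells turn spiky within minutes and round up again before they measurably shrink.

I'll pilot exposures of 0.5, 3, 6 and 24 hours with same-donor vehicle for each, plus 30 minutes in the calcium saline to prove that the Yoda1 works. The timing is not firmly established, and our fresh cells may differ from precultured ones.

For each pair I'll fit the half-lysis tonicity and subtract vehicle from treated. Where that is negative, I'll confirm with pellet water, (wet mass − dry mass)/dry mass, allowing for trapped medium. Only confirmed batches, probably the 6- and 24-hour ones, get labelled dehydrated. I'll also recheck hydration in her assay medium when uptake is measured.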